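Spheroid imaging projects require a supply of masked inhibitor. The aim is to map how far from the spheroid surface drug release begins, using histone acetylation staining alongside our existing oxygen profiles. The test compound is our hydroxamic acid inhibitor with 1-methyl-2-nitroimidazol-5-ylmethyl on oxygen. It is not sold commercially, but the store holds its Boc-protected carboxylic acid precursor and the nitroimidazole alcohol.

The hydroxylamine bearing this mask is unstable, so ordinary alkoxyamine coupling is a poor way to supply these experiments.

1. Prepare the Boc-protected hydroxamic acid first, which bypasses that reagent.
2. Deprotonate with sodium hydride in dry DMF at −5 °C. Work small and never heat, because runaway is possible.
3. Add the mask's chloride, a potent alkylator, and stir for 18 hours at room temperature. Expect about 70–85% O-alkylation, subject to a pilot.
4. Deprotect and purify by HPLC, because free drug would blur the release map.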